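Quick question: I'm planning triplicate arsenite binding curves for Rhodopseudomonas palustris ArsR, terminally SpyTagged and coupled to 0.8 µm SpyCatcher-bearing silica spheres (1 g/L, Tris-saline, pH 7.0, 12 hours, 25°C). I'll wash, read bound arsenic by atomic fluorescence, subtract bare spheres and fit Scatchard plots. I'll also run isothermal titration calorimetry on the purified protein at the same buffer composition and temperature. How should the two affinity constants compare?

Let's start with what a wash-and-count Scatchard assay needs. It grew up around receptors with roughly independent sites that hold their ligand through a rinse. ArsR binds arsenite through cysteine thiolates, and that multipoint attachment should survive a brief wash. Those cysteines can oxidize over 12 hours, but this mainly removes sites, lowering capacity while leaving the survivors' affinity about the same.

Next we ask whether tethering distorts or blocks the site. A tenfold affinity change would need about 6 kJ/mol of strain or surface interaction. Here we have one terminal attachment per chain, with SpyCatcher spacing ArsR away from nonadjacent silica, so that is unlikely. Arsenite is also tiny and uncharged at pH 7, so it should reach crowded sites and barely notice the surface charge. Any fully blocked protein again just lowers capacity.

So we expect the two affinity constants to agree reasonably well, roughly within a factor of two or three. We should start both with freshly reduced protein in degassed buffer, keep washes short, and plot against free arsenite after depletion. Then we compare the magnitude of the Scatchard slope with the calorimetric association constant, both in molar units.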